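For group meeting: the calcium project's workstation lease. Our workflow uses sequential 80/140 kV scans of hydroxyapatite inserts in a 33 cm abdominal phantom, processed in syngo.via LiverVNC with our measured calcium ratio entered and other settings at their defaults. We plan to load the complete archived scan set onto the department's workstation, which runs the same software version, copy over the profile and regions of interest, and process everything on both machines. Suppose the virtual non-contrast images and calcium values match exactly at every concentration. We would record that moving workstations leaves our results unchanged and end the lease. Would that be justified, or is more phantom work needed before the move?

The claim I need to test is narrow: that the department's workstation gives the same results as the leased one. Several things could make the calcium values themselves imperfect. A 33 cm phantom hardens the beam and leaves the 80 kV images noisy, sequential scans can be misregistered, and LiverVNC is built around iodine, fat and soft tissue, so adapting it to calcium could leave a bias. All of those effects, however, belong to the scans or the algorithm. Both machines receive the same scans and run the same version, so none of them undermines the comparison.

Could a hidden default differ, or the measured ratio fail to transfer? With inserts spanning up to hundreds of HU, even a few percent change in the ratio should shift the denser ones by several HU or more. Different smoothing would change the noise pattern, and different thresholds would alter any voxels they affected. Exact agreement in the images as well as the regional values leaves very little room for a relevant setting to differ.

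Could the match be luck, or too small a sample? Each slice holds roughly a quarter of a million pixels, and the test covers every concentration in the complete archive. Since both machines process the data afresh, this is a direct check of the whole workload. New phantom scans would add noise and repositioning differences between acquisitions, while telling me little more about whether two computers perform the same calculation.

I am confident that an exact match would justify the conclusion. Record that moving workstations leaves the results unchanged for this workflow and software version, and end the lease. No further phantom work is needed for the move.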